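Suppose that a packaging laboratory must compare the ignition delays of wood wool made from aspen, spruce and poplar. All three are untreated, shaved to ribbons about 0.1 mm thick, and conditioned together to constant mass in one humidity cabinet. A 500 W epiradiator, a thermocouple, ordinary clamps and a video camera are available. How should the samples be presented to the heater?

Unequal storage humidity is the familiar objection to such comparisons, and the shared conditioning disposes of it. The open decision is the severity of exposure, which matters whenever the measurement is a time to respond. Stronger exposure shortens all the times, and eventually squeezes them into the moment taken to introduce the specimen. Beyond that point, unlike materials return indistinguishable results.

Wood shaved this finely warms through very quickly. The convenient choice, resting it on the disc, may therefore produce flame during loading, and the laboratory would judge the three products interchangeable without having measured a delay in any of them.

This is known to happen with fine grass leaves, which can ignite instantly on a 500 W disc. Lifting them 1 cm on wire mesh, where the temperature is 370–400 °C, reduces the heating enough to give delays of about 1–4 s. For wood wool, those figures are only a starting point, and a short pilot must settle the matter.

Clamp 2-mm mesh 1 cm above the disc and measure its temperature while it is empty. Cut the ribbons to 2 cm, and film 0.2 g portions of each product, counting frames from placement to first flame. Every product should flame, and the earliest should do so well after the hand has withdrawn. Increase the gap if ignition is immediate, and reduce it if the wool only chars. Record the final height and temperature, and keep them for the whole comparison.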